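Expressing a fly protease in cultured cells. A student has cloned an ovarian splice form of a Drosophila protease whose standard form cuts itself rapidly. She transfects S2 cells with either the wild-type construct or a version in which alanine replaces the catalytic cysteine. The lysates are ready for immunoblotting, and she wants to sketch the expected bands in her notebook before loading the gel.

Most people would draw fragments for the wild type and one intact band for the mutant. However, the substitution removes only self-cleavage. Cellular proteases may still cut the mutant, and this splice form may autolyze slowly. The calpain-3 variant hMp84 looks much alike in melanoma cells with or without its catalytic residue, although essentially only the wild type harms them.

Sketch two outcomes, one with an intact mutant and one with matching lanes. Then compare fragment signal divided by fragment plus full-length signal. An unchanged value suggests other proteases. Test activity separately on a substrate.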